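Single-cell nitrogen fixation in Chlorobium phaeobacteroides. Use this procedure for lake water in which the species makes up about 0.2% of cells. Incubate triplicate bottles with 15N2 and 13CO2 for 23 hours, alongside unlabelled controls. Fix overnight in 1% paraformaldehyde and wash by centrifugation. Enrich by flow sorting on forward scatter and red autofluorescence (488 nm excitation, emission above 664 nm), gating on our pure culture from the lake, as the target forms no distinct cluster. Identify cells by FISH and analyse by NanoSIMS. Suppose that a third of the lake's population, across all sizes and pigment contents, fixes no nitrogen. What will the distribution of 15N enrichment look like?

The measured distribution depends on which cells reach the instrument and whether their isotope content still reflects their own fixation. The most obvious selection occurs at the sorter. Cultured cells can differ from wild ones in size and pigmentation, so a gate drawn on the culture may miss much of the lake population. To change the proportion of non-fixers, however, the gate must select on something associated with fixation. Here a third are non-fixers across all sizes and pigment contents, so even a badly placed gate retains about a third. It would reduce yield and could shift the spread of rates among active cells, but it would not remove either class. Other organisms passing the gate are excluded by FISH.

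A second possibility is that non-fixers acquire label from ammonium or organic nitrogen released by their neighbours. To erase the distinction, this transfer would have to approach direct fixation in size. Over 23 hours, with released nitrogen diluted into the lake water's existing pools and shared among many other cells, a small upward shift is much more likely.

Finally, chemical fixation, washing and FISH remove some labelled material and add some unlabelled nitrogen. This reduces the excess 15N of active cells, so calculated rates will be somewhat low, but it leaves unlabelled cells at baseline. Only very weak fixers are likely to be lost in the background.

The expected distribution therefore has two parts. Roughly a third of the identified cells should form a narrow peak at or just above natural abundance, about 0.37 atom% 15N, close to the unlabelled controls. The remaining two thirds should form a broader enriched distribution, whose position and width depend on their fixation rates and the labelling of the dissolved N2. The 13C signal will help show whether the non-fixers were generally inactive or were assimilating carbon while using other nitrogen.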